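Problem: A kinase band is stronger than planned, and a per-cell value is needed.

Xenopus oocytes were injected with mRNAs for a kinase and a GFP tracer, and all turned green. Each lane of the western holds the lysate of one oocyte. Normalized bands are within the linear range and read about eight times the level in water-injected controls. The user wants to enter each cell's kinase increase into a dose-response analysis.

Take each lane's ratio to the control mean as that oocyte's fold increase, and inject less mRNA if you want a lower dose. Blot ratios become unsafe as per-cell values when a lysate pools many cells, because a few strong expressers can hide among unchanged neighbours even though all are green. Such samples call for staining the protein and counting positive cells. Here a lane contains a single cell, so nothing has been averaged across cells, and any nonresponder would appear in its own lane. Proceed with the analysis.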